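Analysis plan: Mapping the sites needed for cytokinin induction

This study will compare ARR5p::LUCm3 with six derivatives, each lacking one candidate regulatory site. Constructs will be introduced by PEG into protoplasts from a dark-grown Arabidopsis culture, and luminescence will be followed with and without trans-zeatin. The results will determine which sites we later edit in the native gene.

A deletion can be scored as losing induction only when the intact promoter is clearly induced. The primary analysis will therefore use same-day runs, with morning transfection, 200 µM D-luciferin after a 6-hour rest, and 1 µM trans-zeatin or mock one hour afterward. Overnight resting makes the intact reporter brighter but strips away most of its response over background, leaving little contrast with a defective derivative.

Each construct will contribute at least two independent transfections, totaling four or more wells per treatment. Because the reporter responds weakly by itself, every run will include a positive control with a co-expressed type-B response regulator, at equal total DNA.

After confirming baseline agreement, we will calculate the area under the curve (AUC) over 10 hours of treatment. The outcomes will be AUC(treated)/AUC(mock) and AUC(treated) − AUC(mock).

An altered promoter may need slightly longer, so flat derivatives will be retested from a single batch rested for 6 hours, 8 hours and overnight. We will select for editing those sites whose removal lowers both outcomes beyond replicate noise while the intact promoter responds.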